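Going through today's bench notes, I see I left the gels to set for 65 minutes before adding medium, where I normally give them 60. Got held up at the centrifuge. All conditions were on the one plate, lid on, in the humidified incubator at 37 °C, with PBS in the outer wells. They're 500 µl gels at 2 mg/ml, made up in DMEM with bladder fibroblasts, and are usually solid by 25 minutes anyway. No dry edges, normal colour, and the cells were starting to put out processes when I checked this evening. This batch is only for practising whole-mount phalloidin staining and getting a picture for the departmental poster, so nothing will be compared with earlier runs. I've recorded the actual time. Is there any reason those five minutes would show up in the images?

No, those five minutes won't show. The gels had long since set, and the cells were warm, humidified and already in DMEM throughout. The processes this evening suggest they're settling in normally, so I can carry on with the phalloidin staining and the poster picture as planned.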